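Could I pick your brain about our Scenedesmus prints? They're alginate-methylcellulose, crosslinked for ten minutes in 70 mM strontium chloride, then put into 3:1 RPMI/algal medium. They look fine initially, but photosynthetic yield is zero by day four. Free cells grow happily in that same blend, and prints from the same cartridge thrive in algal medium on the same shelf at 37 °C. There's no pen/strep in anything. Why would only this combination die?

My best bet is the direct move from strontium into the blend, which can kill freshly printed Scenedesmus over several days even when free cells tolerate the medium. Straight after crosslinking, submerge the prints in TRIS-phosphate (TP) algal medium for five minutes, then replace it with the blend. A quick rinse helps little. Why the soak works is unclear, so don't assume saline will do instead.

Two other possibilities are less likely.

- The gel may be turning alkaline. RPMI needs CO2 to hold its pH, and photosynthesis pushes it higher inside unstirred strands, turning ammonium into toxic ammonia. Suspect this if your shelf is in room air or the medium goes magenta. Use 5% CO2, thinner strands and fewer cells.
- The ink may carry microbes that only take off in rich medium. Check a crushed print under phase contrast, and remake the ink from sterilised powders if you find any.

To separate these, run soaked and unsoaked prints in the blend, alongside prints kept in algal medium. Follow yield and pH daily, allowing four to seven days for soaked prints to catch up. If they still die, look to pH or contamination. You can also test for strontium carryover with prints set in 100 mM calcium chloride, and free cells with and without 5 mM strontium chloride. Rescue by calcium, or death of the spiked cells, implicates strontium.

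Should nothing help, grow the prints in algal medium for several days, then step up the RPMI fraction.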